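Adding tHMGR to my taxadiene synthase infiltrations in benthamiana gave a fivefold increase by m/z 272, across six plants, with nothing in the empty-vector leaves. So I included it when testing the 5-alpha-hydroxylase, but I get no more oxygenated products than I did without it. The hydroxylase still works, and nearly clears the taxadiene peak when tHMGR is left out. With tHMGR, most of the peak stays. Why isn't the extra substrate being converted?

The extra signal probably isn't taxadiene. In benthamiana, tHMGR raises a host compound that shares m/z 272 and 122 and elutes just before taxadiene on HP-5ms. Your hydroxylase seems to remove the original amount and leave the increase, and empty vector doesn't control for what tHMGR makes by itself.

1. Infiltrate tHMGR alone and compare full scans with the leftover peak and taxadiene. Look for the host compound's m/z 218, 203, 175 and 147. If present, slow the ramp until the peaks separate and requantify. A plastid-targeted synthase draws little on the cytosolic pathway that tHMGR feeds, so boost supply with DXS and GGPPS instead.
2. If it is taxadiene, the hydroxylase may be saturated or less well expressed. Keep each strain's OD constant, then try more hydroxylase plus Taxus P450 reductase.
3. Extra taxadiene could be trapped in lipid droplets, away from the hydroxylase. If more enzyme doesn't help, lower the tHMGR dose.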